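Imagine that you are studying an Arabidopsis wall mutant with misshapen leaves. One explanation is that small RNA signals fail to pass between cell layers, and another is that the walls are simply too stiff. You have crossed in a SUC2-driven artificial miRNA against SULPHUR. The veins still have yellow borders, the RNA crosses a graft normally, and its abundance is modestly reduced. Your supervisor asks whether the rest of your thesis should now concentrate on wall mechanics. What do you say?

You say that you have yet to test the signalling idea properly. Think about where that RNA went. From companion cells it entered the phloem, largely through primary plasmodesmata, and was delivered to young leaves. But epidermis and mesophyll are separate lineages, joined by secondary plasmodesmata made across existing walls. Those could be working badly while your halos and grafts look respectable.

So move the source. Express the amiRNA from ATML1, in the epidermis. There is hardly any chlorophyll there, so a pale blade means that the RNA has crossed into the layer below. Compare several single-locus lines and take one that bleaches well and still sets seed. Validate it by expressing tagged P19 from CA1 to catch RNA duplexes in the mesophyll. Bleaching should weaken, and a P19 that cannot bind should leave it alone.

Now bring in your mutation. Divide chlorotic area by whole rosette area and compare with the parent. You are looking for partial regreening, so don't hold out for a fully green plant.

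Could the lower abundance explain any greening? Divide mesophyll amiRNA by epidermal amiRNA in the mutant, the parent and a hemizygous reporter. Making less should shrink both numbers together. Moving less lowers the ratio.

Next, make sure AGO1 loading is unchanged. Ideally, target mRNA stays at the parental level in epidermis and climbs in the whole leaf. Pull down the mesophyll P19 and ask whether it caught less amiRNA relative to miR159. Follow carboxyfluorescein from the top of the leaf to the bottom, and count channels between layers, since counts within a layer mix both kinds.

This approach rests on only a few mutants, which is why those independent checks matter. If they all look normal, favour mechanics. If transfer is reduced, keep signalling in your thesis, remembering that other cargo may be affected and that you still have to connect the defect to leaf shape.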